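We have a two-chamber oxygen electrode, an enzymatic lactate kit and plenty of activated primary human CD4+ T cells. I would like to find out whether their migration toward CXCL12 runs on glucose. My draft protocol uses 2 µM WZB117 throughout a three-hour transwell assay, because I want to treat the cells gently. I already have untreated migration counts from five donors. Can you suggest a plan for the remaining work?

Put the electrode and lactate kit to work before setting up more transwells. Respiration in these cells can decline with just 1 µM WZB117, while a complete glycolytic block takes around 100 µM. Your gentle dose could slow migration through respiration and leave much of glycolysis running. The evidence is narrow and not consistent between laboratories, so establish both dose responses in your system.

First, suspend equal cell numbers in glucose-free medium containing glutamine, and obtain a stable oxygen consumption rate in each chamber.

Second, add vehicle to one chamber and drug to the other, and record for 25 minutes. Cover 1, 5, 12.5, 25, 50 and 100 µM with fresh cells and thoroughly cleaned chambers. Give this reading the most weight, since a decline with no glucose present cannot result from reduced glucose entry.

Third, measure lactate production in matching suspensions before and after adding glucose to 1 g/L. Then add 2-deoxyglucose to 4.5 g/L to confirm that the increase is glycolytic. Keep the timing identical throughout, as glucose alone dampens respiration.

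Fourth, compute two values for each dose:

- Respiration retained equals the final glucose-free oxygen consumption rate over the starting rate, divided by the corresponding vehicle ratio.
- Glycolytic inhibition equals 1 − (increase in lactate production with drug/increase with vehicle).

Fifth, look for strong inhibition with respiration and viability inside the vehicle range across donors. Confirm any candidate over three hours in migration medium, because its serum and glucose may shift the curves.

Be prepared to find none. You should then regard WZB117 as acting on both pathways, and compare migration with glucose present, removed and restored, or replaced by galactose. Put any substitute inhibitor through these same steps.

Finally, lower oxygen consumption by an equal amount with a respiratory inhibitor. If migration suffers similarly, respiration alone could explain the drug's effect.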